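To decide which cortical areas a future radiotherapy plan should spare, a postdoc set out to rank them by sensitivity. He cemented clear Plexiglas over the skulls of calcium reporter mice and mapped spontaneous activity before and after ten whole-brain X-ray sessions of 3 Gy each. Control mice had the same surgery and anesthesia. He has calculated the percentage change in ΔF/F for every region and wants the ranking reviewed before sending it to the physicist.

The ranking should wait, because the implants were in the beam. Such a course can compromise their optical quality. The camera reports aΔF/(aF₀ + B), where a is transmission and B is background, so falling transmission shrinks the apparent response whenever background is present. Blur can shrink it further. A seemingly sensitive region might simply lie beneath a poorer patch of window. Neither the earlier maps nor the controls capture damage that arrives only with treatment.

He should rebuild the map with the order reversed. He should randomly assign mice of one age to X-rays or sham anesthesia, finish all ten sessions, and attach windows once scalp and weight allow. After recovery and habituation, he can image both cohorts at about one, two, and three months, correct for hemoglobin, and rank regions by their deficit relative to same-day controls.

Little is established about the size or distribution of this artifact, so his present map may contain real injury. Inspecting raw images for blurred vessels is useful, but a neuronal interpretation needs the repeat or electrical recordings.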